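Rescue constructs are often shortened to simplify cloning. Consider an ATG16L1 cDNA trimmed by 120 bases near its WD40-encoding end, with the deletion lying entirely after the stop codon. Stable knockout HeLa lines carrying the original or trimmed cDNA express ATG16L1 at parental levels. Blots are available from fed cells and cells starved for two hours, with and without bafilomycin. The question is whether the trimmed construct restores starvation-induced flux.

Most people would subtract loading-normalized LC3-II without bafilomycin from that with it, then compare the lines. Here, that is correct.

Trouble arises when WD40 protein sequence is lost. Removing one repeat can abolish lipidation and FIP200 binding despite an intact binding site. Whole-domain removal is milder, but can cause hours of delay and low basal turnover that one endpoint misses. Reports vary, so check such mutants in your own cells.

This deletion follows the stop codon and leaves the protein unchanged. Calculate flux as usual and confirm that starvation raises it comparably.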